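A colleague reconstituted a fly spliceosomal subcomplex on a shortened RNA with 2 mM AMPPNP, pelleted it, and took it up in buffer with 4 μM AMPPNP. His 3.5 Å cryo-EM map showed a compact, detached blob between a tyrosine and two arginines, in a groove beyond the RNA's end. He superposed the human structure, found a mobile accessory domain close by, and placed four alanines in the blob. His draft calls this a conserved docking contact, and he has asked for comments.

The docking claim is premature, because AMPPNP was never tried. Shortening the RNA freed a pocket suited to a base and phosphates, and that pocket then met 2 mM nucleotide. Pelleting and a nominal 500-fold dilution do not guarantee its removal. Just 1% carryover would add 20 μM. The human domain's proximity is weak support, since mobile regions often diverge and an ordered domain should show secondary structure.

Remove the alanines and compare the blob's size with a well-resolved nucleotide in the same map. If they match, fit AMPPNP first, checking for a base stacked on the tyrosine and phosphates near the arginines. Refine it and competing additives or ions against one half-map, and judge them against the other.

Should it fit, the draft should say, "The density is consistent with AMPPNP, present at 2 mM during assembly, and probably results from reconstitution." Otherwise, leave an ambiguous blob empty. This kind of retention is only tentatively documented, and a preparation omitting or replacing AMPPNP would test it directly.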